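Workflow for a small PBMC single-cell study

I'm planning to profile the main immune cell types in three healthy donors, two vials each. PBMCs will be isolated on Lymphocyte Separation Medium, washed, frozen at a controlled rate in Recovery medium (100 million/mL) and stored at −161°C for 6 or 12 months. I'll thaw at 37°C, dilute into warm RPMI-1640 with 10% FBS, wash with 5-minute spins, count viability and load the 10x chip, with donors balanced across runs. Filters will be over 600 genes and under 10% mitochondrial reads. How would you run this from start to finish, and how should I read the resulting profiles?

The main concern is whether freezing changes the cell mixture. Storage at −161°C is below the glass transition, so six versus twelve months should matter little. A density of 100 million/mL is higher than usual and may encourage clumping, but with controlled freezing and prompt dilution it is unlikely to remove a major lineage. Viability and recovery counts will reveal substantial losses.

The filters could also remove small, RNA-poor lymphocytes. With current 10x chemistry and adequate depth, these typically yield over 1,000 genes, so the thresholds are reasonable, although discarded cells merit a quick inspection.

In practice, isolate PBMCs within hours of collection, wash, resuspend in cold Recovery medium and freeze promptly at about 1°C per minute. Thaw quickly at 37°C, dilute gradually into warm RPMI with FBS, and wash twice at roughly 300 to 400 g for five minutes. Resuspend in PBS with 0.04% BSA, strain and count, aiming for viability above about 85%. Keep cells on ice and load promptly at around 1,000 cells/μL, with donors balanced as planned. Target roughly 5,000 cells per vial and 20,000 to 50,000 reads per cell, then filter, remove doublets, cluster and annotate.

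The profiles should show mostly T cells (CD3D), alongside B cells (MS4A1), NK cells (NKG7, GNLY), monocytes (LYZ, with CD14 or FCGR3A) and a few dendritic cells. Granulocytes will be largely absent because of the isolation. The results can be read as representative profiles of the main PBMC types in three donors, with approximate proportions and paired vials showing technical consistency.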